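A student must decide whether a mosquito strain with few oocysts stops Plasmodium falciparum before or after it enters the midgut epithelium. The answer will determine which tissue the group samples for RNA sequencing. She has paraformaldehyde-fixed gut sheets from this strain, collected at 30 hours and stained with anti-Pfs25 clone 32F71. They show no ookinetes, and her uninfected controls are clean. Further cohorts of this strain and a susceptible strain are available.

A hasty reading would place the block before invasion and could send the sequencing effort to the wrong tissue.

Question 1. Why can the empty sheets not locate the block?

Answer. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, so even heavily invaded tissue could look empty. Clean uninfected controls say nothing about whether parasites would be detected.

Question 2. How can she check this?

Answer. The evidence is limited, so she should split known positive bloodmeal material and stain it unfixed and after her fixation. Signal only in the unfixed portion invalidates the sheets. Blank sheets from susceptible mosquitoes whose cohort later carries plentiful oocysts would also expose failed detection.

Question 3. Which measurements should guide sampling?

Answer. In both strains, she should cut complete, oriented series of 2 µm sections at 28–32 hours and stain with Giemsa. She should count each parasite once, scoring it as luminal, intraepithelial or basal. She should then count early oocysts with 32F71 on unfixed whole guts at 56–62 hours. The stage where the strains diverge guides sampling.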